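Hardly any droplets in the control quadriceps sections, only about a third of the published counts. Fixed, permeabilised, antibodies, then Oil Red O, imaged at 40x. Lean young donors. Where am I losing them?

My best bet is the permeabilisation, since Triton can extract droplets and aldehydes don't fix neutral lipid. In order, I'd check these:

1. Detergent is removing them. Omit it, including from blocking and wash buffers, as laminin and myosin antibodies usually work without it on cryosections. If you need some, try 0.01% saponin.
2. They are lost around fixation. Put fresh 10 µm sections straight into 4% methanol-free formaldehyde for 20 to 30 minutes, avoiding air drying, acetone and alcohols.
3. Staining is weak or washing out. Use fresh, filtered Oil Red O in 60% triethyl phosphate for 30 minutes, rinse in water, mount in aqueous medium and image that day.
4. You can't detect the small ones. Many are around 0.5 µm, so use Texas Red fluorescence on a confocal with a 63x oil objective and roughly 0.1 µm pixels.
5. The published counts used another dye. Even good Oil Red O staining can show far fewer droplets than BODIPY 493/503, possibly because its background hides them, so check the paper's methods.

To separate the first four, stain two adjacent sections, one with your full protocol and one with only fixation and Oil Red O, and image both at 40x and 63x. Recovery with the short protocol implicates the detergent or antibody steps, while recovery at 63x implicates imaging.

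If both stay sparse, or the paper used BODIPY, try it at 1 µg/ml for 20 to 30 minutes in darkness. Also match the paper's fibre types and training status, since type I fibres hold about twice the lipid of type II.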